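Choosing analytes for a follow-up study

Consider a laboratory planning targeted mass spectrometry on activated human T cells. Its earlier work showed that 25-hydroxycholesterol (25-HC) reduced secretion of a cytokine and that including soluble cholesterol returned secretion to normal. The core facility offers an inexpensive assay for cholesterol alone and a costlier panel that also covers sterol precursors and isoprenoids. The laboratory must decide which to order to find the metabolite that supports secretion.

Such results arise when 25-HC restrains SREBP-2, lowering expression of biosynthetic enzymes, and added cholesterol then either replaces the end product or cancels the restraint. The second possibility runs against classical feedback and remains unexplained, but it can occur in activated T cells. Secretion looks the same either way, so ordering the narrow assay risks overlooking an essential intermediate.

Before choosing, establish whether repression persists during rescue. Split each donor's cells among vehicle, 25-HC, cholesterol and both agents, and quantify LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR. Relative expression is 2^(−ΔCt) divided by the donor's vehicle value, where ΔCt = target Ct − reference Ct.

Persistently low expression in rescued cells points to bypass and favours concentrating on cholesterol. Restored expression leaves supply, resumed synthesis and neutralisation of 25-HC unresolved, so the broader panel is warranted. A statin effect that mevalonate reverses would further implicate pathway activity. Neither transcripts nor metabolite concentrations give synthesis rates, which require isotope tracing. Repeat the expression check whenever the cell type, cholesterol formulation or culture length changes.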